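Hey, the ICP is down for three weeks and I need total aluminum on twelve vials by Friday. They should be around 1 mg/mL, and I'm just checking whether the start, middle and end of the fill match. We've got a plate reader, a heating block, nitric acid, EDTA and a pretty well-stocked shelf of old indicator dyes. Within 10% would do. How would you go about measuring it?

I'd run a xylenol orange plate assay. Resuspend each vial thoroughly, since settling is your biggest error, and heat duplicate 100 µL aliquots with 900 µL of 1 M nitric acid at 95 °C for 30 to 60 minutes, until clear. Dilute 100-fold in water.

Mix equal volumes of sample and 0.3 mM dye in 0.2 M acetate, pH 3.8. Heat in capped tubes at 80 °C for 15 minutes, cool, and read at 550 nm against acid-matched standards of 0 to 2 µg/mL aluminum (ICP stock or potassium alum). Keep EDTA out, and spike one digest to check recovery.

If phosphate spoils recovery, boil 1 mL of digest with 1 mL of 10 mM EDTA near pH 3.5, cool, buffer to pH 5.5, and back-titrate with standard zinc against xylenol orange.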